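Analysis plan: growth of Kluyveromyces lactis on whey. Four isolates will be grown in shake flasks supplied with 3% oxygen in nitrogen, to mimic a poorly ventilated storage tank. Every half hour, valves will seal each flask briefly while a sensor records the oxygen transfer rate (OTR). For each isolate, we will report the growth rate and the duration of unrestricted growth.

We expect OTR to round into its plateau over hours, without the corner familiar from air. One likely, though unproven, contributor is that the scarce headspace oxygen falls during closures and as respiration increases, weakening the driving force for transfer. We will check the raw oxygen traces for both effects. Growth rates will be fitted only where ln(OTR) is linear in time, and departure from that line will mark the end of unrestricted growth. Using the plateau's start would date that end hours late and bias the rates downward.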